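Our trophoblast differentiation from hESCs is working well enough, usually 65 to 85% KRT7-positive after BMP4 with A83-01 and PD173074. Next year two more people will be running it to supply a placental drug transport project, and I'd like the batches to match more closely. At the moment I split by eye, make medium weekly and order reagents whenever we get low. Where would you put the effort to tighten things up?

I'd put most of the effort into the starting cells, because density strongly affects the BMP4 response. Compare three counted seeding densities once, then fix the best, along with the hours from plating to induction. Make a shared, karyotyped bank and stay within about ten passages of thawing.

Next, buy a year's BMP4 and matrix as single lots, testing replacements alongside the old ones. Weekly base medium is fine, but add BMP4 and inhibitors from single-use aliquots on the day.

Write this down and have both newcomers run it beside you. Agree on release criteria, perhaps at least 75% KRT7 by flow, plus hCG secretion and activity of your transporter of interest, since KRT7 alone won't show that batches transport drugs alike.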